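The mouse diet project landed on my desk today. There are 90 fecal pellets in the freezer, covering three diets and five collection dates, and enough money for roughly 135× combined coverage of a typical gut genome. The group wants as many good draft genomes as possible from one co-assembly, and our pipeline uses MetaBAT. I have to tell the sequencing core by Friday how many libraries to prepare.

Coverage estimated from a handful of reads is largely sampling noise. Ninety libraries at 1.5× would feed MetaBAT exactly that for short contigs and rare genomes, potentially outweighing the extra contrasts.

My provisional order is therefore 15 libraries at 9×, one per diet and date. I'll co-assemble but map each separately, since merging erases the contrasts. Keeping all 90 would call for a multinomial mixture on raw counts, which benefits from additional samples.

Labs disagree about this penalty, so first I'll simulate 135× split 5, 15, 45 and 90 ways and score our MetaBAT version's bins.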